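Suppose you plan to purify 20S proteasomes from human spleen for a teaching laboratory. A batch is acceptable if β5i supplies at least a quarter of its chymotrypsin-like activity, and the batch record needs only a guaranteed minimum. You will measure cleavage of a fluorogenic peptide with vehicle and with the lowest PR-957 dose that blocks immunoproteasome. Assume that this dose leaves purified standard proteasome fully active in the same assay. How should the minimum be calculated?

Write the vehicle rate as V = B + R, where B comes from β5i and R from all other sites. A selective dose removes a fraction f of B, leaving the treated rate T = (1 − f)B + R. Subtracting gives V − T = fB.

An exact estimate requires f to equal 1, and that is where trouble can arise. Among purified human 20S proteasomes, the β1–β2–β5i intermediate needs more PR-957 for full inhibition than immunoproteasome does. Anyone reporting an exact share should therefore check the dose on that intermediate.

Your record, however, asks for a minimum, and your dose spares standard β5. Since f cannot exceed 1, it follows that

B/V ≥ (V − T)/V.

If the intermediate's surviving activity belongs to β5i, the true share lies further above this bound. If it belongs to another subunit, it was part of R all along. The inequality holds either way, so further titration is unnecessary.

Use the usual dose, report (V − T)/V as the minimum, and accept the batch if it reaches 0.25 after allowing for assay error.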